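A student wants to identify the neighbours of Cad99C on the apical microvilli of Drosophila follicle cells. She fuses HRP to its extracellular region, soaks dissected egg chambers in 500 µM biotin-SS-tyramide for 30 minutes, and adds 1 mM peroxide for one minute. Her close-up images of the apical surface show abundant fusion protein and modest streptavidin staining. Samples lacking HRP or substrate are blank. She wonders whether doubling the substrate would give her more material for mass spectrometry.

**Question 1. What should she check before adding more?**

She should image the entire epithelial depth and measure the separation between the bait and biotin peaks. The brightest biotin may be in the basement membrane, several micrometres away. Excess radicals probably saturate nearby targets and travel on to the matrix, so modest apical staining can accompany too much labelling. Blank controls cannot exclude this, because matrix labelling requires the same ingredients.

**Question 2. If the basement membrane is brightest, how should she fix it?**

She should compare 500, 50, 40, 20 and 10 µM substrate with peroxide and timing unchanged, or try a 15-second reaction. For each cell, she calculates R = (apical intensity − background) / (matrix intensity − background). She wants high R, overlapping peaks and reproducible signal, which may take more than a tenfold dilution.

**Question 3. Can she reuse that condition for whole ovaries or a Golgi bait?**

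She must titrate and image again before proteomics. Whole ovaries may need several times more substrate, while a Golgi bait may need less.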